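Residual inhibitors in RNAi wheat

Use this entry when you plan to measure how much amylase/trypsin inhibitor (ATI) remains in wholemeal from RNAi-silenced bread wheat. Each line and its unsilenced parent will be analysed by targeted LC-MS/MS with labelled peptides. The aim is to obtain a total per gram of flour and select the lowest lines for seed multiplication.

Some wheat flours give higher ATI totals with mild bicarbonate than with hot propanol/Tris/DTT and acetone precipitation, notably for 0.19, 0.53 and WASI.

1. Disregard bulk protein yield, because choosing by it can understate residual ATIs.
2. Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 22°C, 30 minutes). Centrifuge and vacuum-dry the supernatants.
3. Run one flour both ways in triplicate, because outcomes vary by lab.
4. Unless propanol reads as high per gram of flour, keep bicarbonate for every line and parent.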